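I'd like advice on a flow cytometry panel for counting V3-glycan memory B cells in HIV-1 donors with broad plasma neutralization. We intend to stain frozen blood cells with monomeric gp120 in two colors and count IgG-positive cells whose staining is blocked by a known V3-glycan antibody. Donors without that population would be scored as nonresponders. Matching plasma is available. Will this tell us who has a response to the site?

Your negative calls need independent support. In plasma, monomeric gp120 sometimes removes little neutralization even though that neutralization depends on the N332 supersite. Laboratories get differing results there, and whether gp120 probes overlook the corresponding B cells is something to test in your donors.

1. Assay every donor's plasma in TZM-bl cells against wild-type pseudoviruses and their single and double N332-supersite glycan knockouts, whatever the staining shows.

2. As a working rule, score dependence when ID50 declines more than 2-fold in more than three backgrounds, preferably covering several subtypes.

3. Compare those calls with your cell counts. Disagreement alone does not convict the probe, since circulating memory cells need not mirror plasma antibodies.

4. Where plasma is positive and staining is negative, a native-like trimer probe with a matched glycan knockout is worth trying, though it may not recover more cells.

Report your counts as gp120-binding V3-glycan cells, and keep any donor with N332-dependent plasma among the responders.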